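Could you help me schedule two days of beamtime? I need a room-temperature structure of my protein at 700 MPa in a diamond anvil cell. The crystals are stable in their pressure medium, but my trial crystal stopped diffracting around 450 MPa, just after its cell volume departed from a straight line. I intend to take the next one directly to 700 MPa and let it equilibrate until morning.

Move the overnight wait to about 300 MPa. Crossing a transition quickly probably mixes conformers and destroys lattice order, and you cannot count on recovery at the target. Confirm that volume still falls linearly at 300 MPa, then leave the fresh crystal there for 12–16 hours, even if diffraction weakens. On day two, recheck the pressure, step up to 700 MPa, and collect once pressure and cell dimensions are steady. Two-thirds of the failure pressure is a guess from limited evidence, so bring spares to try longer holds or other holding pressures.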